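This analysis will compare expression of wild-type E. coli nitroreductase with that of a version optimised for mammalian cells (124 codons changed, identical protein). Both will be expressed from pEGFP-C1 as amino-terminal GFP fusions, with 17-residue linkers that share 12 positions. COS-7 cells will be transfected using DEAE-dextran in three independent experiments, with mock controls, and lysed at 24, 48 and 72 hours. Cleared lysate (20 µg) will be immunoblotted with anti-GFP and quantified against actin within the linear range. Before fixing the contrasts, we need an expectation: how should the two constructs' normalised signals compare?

I'll start with how much of each message actually differs. Nitroreductase has about 217 codons, so 124 changes recode over half of it, and roughly a quarter of the whole fusion. The promoter, start context and first 240 or so codons are shared. Initiation should therefore be similar, but the bacterial sequence can still lower output through slower elongation and faster mRNA decay.

Could the tag or linker create a false difference? GFP is the same in both, so the amino terminus is too. The linkers differ at only five internal positions in a protein of roughly 470 residues. To mimic a severalfold codon effect, those would have to create a strong degradation or cleavage signal, which is unlikely in an ordinary cloning linker. The shared, well-translated GFP is more likely to narrow the gap than to invent one.

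Next I wonder whether anything saturates. The plasmid has an SV40 origin and COS-7 cells supply T antigen, so copy number can climb into the thousands or more by 48 hours. That might compress the difference if expression capacity becomes limiting, but it applies to both constructs, and heavy demand would, if anything, make scarce tRNAs matter more. The 24-hour sample precedes much of that amplification, and the blot is being read within its linear range. Translation takes a minute or two per chain, while a fairly stable fusion accumulates over many hours, so the signal should track cumulative synthesis.

I expect the optimised construct to give the higher GFP-to-actin signal at roughly 53 kDa, with no corresponding band in mock cells. My rough guess is a modest to severalfold advantage, in the same direction at all three times and easiest to measure at 48 and 72 hours. I would make optimised versus wild type across time the primary contrast, with the construct-by-time interaction secondary.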